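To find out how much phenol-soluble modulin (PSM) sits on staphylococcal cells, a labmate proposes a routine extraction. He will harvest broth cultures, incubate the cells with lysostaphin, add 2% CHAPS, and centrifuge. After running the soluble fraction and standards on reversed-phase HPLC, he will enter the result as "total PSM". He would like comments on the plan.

He should drop both the digestion and the word "total". With S. aureus Newman grown overnight, this lysate yields less PSMα3, and less of the combined PSMα1 and δ-toxin peak, than simply washing the cells. The reason remains unresolved, and other strains or peptides need checking for the same shortfall.

Have him vortex each intact pellet from 5 ml for 10 minutes in 300 µl of 6 M guanidine hydrochloride or 2% CHAPS. He should then centrifuge, quantify the supernatant against standards, and record extractable surface PSM.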